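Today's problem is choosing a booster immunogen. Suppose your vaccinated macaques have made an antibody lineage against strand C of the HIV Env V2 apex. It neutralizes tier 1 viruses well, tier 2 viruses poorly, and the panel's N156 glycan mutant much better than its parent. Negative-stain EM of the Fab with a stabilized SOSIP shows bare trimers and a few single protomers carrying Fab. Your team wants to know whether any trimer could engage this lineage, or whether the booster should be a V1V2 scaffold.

You might say that this Fab breaks trimers, and order the scaffold. But you would get the same pictures if neighboring protomers hid its epitope. Env has an occluded-open state, in which the protomers rotate outward yet stay assembled, with V1V2 still covering V3. Your antibody may need that state. The clue is its improved neutralization without N156, a glycan that helps stabilize the apex.

So before choosing, make an N156Q trimer, keeping N160 and the other stabilizing changes. Test PGT145 binding before using that column, because some N156 mutants bind it poorly and form more non-native particles. If binding is weak, use 2G12, provided your Env binds it. Follow with size exclusion and confirm intact trimers by EM.

Only then add Fab, 36 µg per 10 µg of trimer in 100 µL, overnight at 22°C. Fix lightly and image beside the parent with Fab. Bound trimers can go from undetectable to readily visible, which would keep trimers among your booster candidates. The evidence is thin, so if this fails, try another strain before ruling them out.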